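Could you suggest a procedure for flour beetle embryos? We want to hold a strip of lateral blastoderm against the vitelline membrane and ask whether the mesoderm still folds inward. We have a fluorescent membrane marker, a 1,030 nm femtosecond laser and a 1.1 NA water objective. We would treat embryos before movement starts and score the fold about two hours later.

The demanding part is that a joint made in resting tissue must stay sound once that tissue starts pulling. Adhesion can be enough for setting up and too little for what follows. People who coat filtration membranes with charged layers find that a fresh, undried film can peel away in water, probably because film and support never came close enough.

Your strip is that film, and the vitelline membrane its support. If they separate unnoticed, the mesoderm may fold normally, and you would credit it with an independence that you never tested.

What is known from Drosophila is that a few micrometres of focal depth decide the matter. Cautery at the interface of epithelium and membrane holds through mesoderm invagination. Cautery 2–5 μm below the tissue surface resists initially, then comes away. I would suspect the same in beetles, but you must calibrate it.

Begin at the interface, with about 200 mW at the back aperture and 40 ms per spot, refocusing along the row. Make some deeper rows for comparison, and film for the full two hours. Choose the setting whose kymographs show no slipping while untreated tissue moves, and confirm attachment in every embryo you score.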